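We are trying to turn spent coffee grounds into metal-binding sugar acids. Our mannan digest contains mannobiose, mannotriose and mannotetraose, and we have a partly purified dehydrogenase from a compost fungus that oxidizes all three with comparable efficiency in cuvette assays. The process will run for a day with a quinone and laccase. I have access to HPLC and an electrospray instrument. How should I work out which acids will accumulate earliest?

A quick calculation from your efficiencies would have all three sugars converting in step, and could miss an early excess of the longest acid. Short assays on pure sugars need not predict how they compete during a long conversion. Support for this is narrow, coming mainly from semi-quantitative data on one AA3_1 enzyme, and the mechanism is unsettled. The answer for your enzyme has to come from following all six compounds in one vessel.

1. Prepare an equimolar blend and three single-sugar controls, all in triplicate, using your process acceptor system. Reasonable starting values are 5 mM per sugar, 0.2 mM benzoquinone and 10 mM ammonium acetate.
2. Dose the dehydrogenase near 1 mU per micromole of reducing ends, with laccase activity in threefold excess. The blend therefore gets triple the amount of both.
3. Withdraw samples after 1, 3, 7 and 24 hours. Use a pilot to make sure several fall before completion, when differences are still visible.
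4. Quantify the sugars and acids on a hydrophilic interaction column with evaporative light scattering detection, fitting a quadratic standard curve for each. For acid standards, fully oxidize each sugar with catalase and an oligosaccharide oxidase that accepts it.
5. Add up sugar and acid for each length. Your preparation may contain a mannanase, which would lower the tetraose total and imitate a preference.
6. Calculate ln(1 − fA)/ln(1 − fB) for each pair, with f as fractional conversion. Set it against the kcat/KM ratio, considering both uncertainties. If it changes over time, repeat with product acids added.

Your electrospray instrument can speed up screening. In negative mode with ammonium chloride, look for each deprotonated acid 20 m/z below the sugar's chloride adduct, and divide its height by the sum of the two heights. Correct this against HPLC, since it may overshoot by roughly 20 percentage points around halfway.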